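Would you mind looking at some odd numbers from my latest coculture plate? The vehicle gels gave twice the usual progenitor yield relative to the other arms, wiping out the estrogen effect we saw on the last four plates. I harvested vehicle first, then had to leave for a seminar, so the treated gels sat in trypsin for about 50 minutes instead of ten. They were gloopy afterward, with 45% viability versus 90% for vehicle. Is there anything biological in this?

Almost certainly not anything to do with estrogen. Fifty minutes in trypsin is enough to explain the result, and the halved viability fits the twofold difference in yield. The gloop was most likely DNA from lysed cells, which traps live cells in clumps that are then lost during pipetting or straining. This plate gives you no reason to doubt the previous four.

For a quick check, compare absolute colonies per gel with your earlier plates, allowing for donor differences. I would expect vehicle to be in its usual range and all the treated arms to be low, whatever they received. If vehicle really is twice its usual absolute value, check the seeding numbers, dilution and plated fraction too. It would only become biologically interesting if it recurred with matched harvest times.

I wouldn't try to rescue the numbers by correcting for viability. That measurement misses cells that lysed or were trapped, and survivors can exclude dye yet clone poorly. Since treatment and trypsin exposure are completely confounded, record what happened and exclude the whole plate from the estrogen comparison on technical grounds.

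On the repeat, harvest in small batches containing one gel from each arm, and time the ten minutes for each batch. Quench with cold buffer containing serum, or with soybean trypsin inhibitor, then spin down. If the suspension is stringy, add DNase I at about 0.1 mg/mL for a few minutes in buffer with magnesium and calcium and no EDTA, before passing it through a 40 µm strainer. Set a viability cutoff in advance, with about 80% being reasonable given your usual 90%.

If you get called away again, leave undigested gels in their medium in the incubator, and quench anything already in trypsin and put it on ice. Washed cells will generally tolerate an hour there, so you can safely finish after the seminar.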